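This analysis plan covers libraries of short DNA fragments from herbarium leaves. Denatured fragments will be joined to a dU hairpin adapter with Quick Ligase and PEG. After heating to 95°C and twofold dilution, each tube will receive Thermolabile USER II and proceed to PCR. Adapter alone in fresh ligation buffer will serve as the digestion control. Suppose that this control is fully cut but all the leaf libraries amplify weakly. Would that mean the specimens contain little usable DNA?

**Interpretation.** That result would not establish poor specimens. USER II cuts free adapter almost completely in fresh buffer, yet opens only about a tenth of ligated product in this heated, diluted mixture. The cause is unknown. Even good DNA could therefore reach PCR mostly as closed hairpins.

**Measurement.** We will take a defined-length oligonucleotide through the same ligation and heating, then divide it among direct USER II, direct USER II with 1× CutSmart, and column cleanup followed by digestion in CutSmart. Each portion will have an identically processed and loaded no-enzyme partner on a denaturing gel. The cleaved fraction will be one minus the treated-to-untreated ratio of the intact ligated band.

**Decision.** Unless direct addition works, we will purify ligations on RNA Clean & Concentrator columns and digest for 15 minutes at 37°C in 1× CutSmart, using 1 U of enzyme per 10 µL. That combination should open about 85%. We will measure column recovery at our trace inputs, and judge the specimens only from libraries made with a verified opening step.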